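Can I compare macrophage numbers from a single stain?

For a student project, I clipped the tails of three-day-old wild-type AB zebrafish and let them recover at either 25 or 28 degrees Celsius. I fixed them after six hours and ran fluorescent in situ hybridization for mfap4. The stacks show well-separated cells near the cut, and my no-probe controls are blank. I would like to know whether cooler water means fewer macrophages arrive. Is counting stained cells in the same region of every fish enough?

Yes, go ahead. Single-color counting causes trouble at these wounds when the label is the mpeg1:mCherry (gl23) transgene, which lights up some neutrophils as well. People using that line need mpx:GFP alongside it, so they can move evenly double-labeled cells into the neutrophil tally. Your fish carry no transgene, and you detected the native transcript of a different, established macrophage marker, so that concern does not apply. Code the filenames, count mfap4-positive cells through each stack, and compare the temperatures with one value per fish.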